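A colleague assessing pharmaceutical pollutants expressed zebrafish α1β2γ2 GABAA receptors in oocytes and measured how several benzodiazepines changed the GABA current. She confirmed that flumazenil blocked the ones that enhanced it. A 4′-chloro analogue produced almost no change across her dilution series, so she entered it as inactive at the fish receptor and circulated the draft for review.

The inactive entry is premature. Classical-site potentiation can hide inhibition at another site, and 4′-halogenated compounds are particular suspects. She should repeat that analogue's entire curve, roughly 1–3000 nM at EC10 GABA, with and without 3 µM flumazenil. Currents that sink progressively below the GABA-plus-flumazenil response, after correction for rundown, would expose inhibition. She should accept this if the normalized plateau's confidence interval excludes 1 over at least four independent experiments. The evidence for such cancellation is narrow, so these recordings must establish whether it applies to fish.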